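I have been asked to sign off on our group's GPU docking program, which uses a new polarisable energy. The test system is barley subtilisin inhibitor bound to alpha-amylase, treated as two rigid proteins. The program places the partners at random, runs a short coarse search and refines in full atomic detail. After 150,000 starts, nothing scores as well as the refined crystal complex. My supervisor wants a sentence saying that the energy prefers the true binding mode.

I can't write that sentence yet. The crystal pose was handed its funnel, whereas a rival has to land within about 3–4 Å interface RMSD of its own before refinement can pull it in. Our short searches stay near their starts, just as RosettaDock's do, so a deeper false funnel could go unvisited. Polishing our best clusters would only revisit what we found.

I need coarse, rigid-body replica-exchange Monte Carlo ahead of refinement. I'll choose three temperatures, from mostly bound to mostly unbound, with about 25% swap acceptance, and add a restraint against drifting apart. I'll launch four independent runs and check that replicas repeatedly bind, unbind and populate the same regions.

Coarse ranking is unreliable, so I'll refine everything except the hottest level and badly clashing poses. Then I'll plot interface energy against interface RMSD beside 1,000 identically refined natives.

A clearly deeper false basin means failure. A converged search with the native clearly lowest earns a provisional pass, since the coarse score could still hide atomic-level minima. Anything else is inconclusive.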